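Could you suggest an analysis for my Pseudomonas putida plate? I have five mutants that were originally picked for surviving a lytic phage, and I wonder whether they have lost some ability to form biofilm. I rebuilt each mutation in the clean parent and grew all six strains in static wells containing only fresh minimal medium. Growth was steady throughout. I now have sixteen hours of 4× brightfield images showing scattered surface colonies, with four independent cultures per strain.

Standard thresholding will answer your question. Extra care is needed when cultures lyse heavily during imaging, because matrix-poor strains can then form big aggregates that pass for biofilm. That situation calls for a phage-treated matrix-null control to define what to reject. Your strains were rebuilt and grown in fresh medium alone, so phage played no part in these wells, and you have no reason to impose an upper size limit.

Invert the images, normalize local contrast, and smooth with a Gaussian blur. Set a single threshold that captures faint colonies without marking empty areas, then median-filter the mask. Inspect overlays for every strain at several times before fixing the settings.

For each well, add up the inverted intensity under the mask, including the biggest colonies. Divide each mutant's value by the parent's at a time chosen in advance, and report the spread across your four cultures. Show the growth curves alongside, so that readers can distinguish slower growth from a specific loss of biofilm.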